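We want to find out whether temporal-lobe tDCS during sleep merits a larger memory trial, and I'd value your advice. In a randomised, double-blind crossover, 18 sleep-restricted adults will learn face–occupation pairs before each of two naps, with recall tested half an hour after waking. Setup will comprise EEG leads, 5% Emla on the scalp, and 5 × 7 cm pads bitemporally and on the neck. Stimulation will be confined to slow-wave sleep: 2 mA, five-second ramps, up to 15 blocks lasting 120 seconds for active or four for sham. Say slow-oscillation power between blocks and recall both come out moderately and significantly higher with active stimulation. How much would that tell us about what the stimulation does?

Each participant serves as their own control, so stable differences in memory and sleep cancel, and randomising the order guards against practice effects. The remaining question is whether anything besides the current's action distinguishes the two naps. At 2 mA, tDCS can tingle or itch, and two-minute blocks give more opportunity to notice that than four-second ones. Could participants recognise the active session and perform better because they expect to?

For that to explain your result, they would have to feel the current or its after-effects, identify the session correctly, and turn that belief into better recall. Here the current density is modest, about 0.06 mA/cm² if one pad carries the full current, the scalp is anaesthetised, and stimulation is ramped and delivered only in slow-wave sleep, when mild sensations are seldom noticed or remembered. Both sessions share the pads, cream and ramps, leaving little to distinguish them on waking. Any sensation strong enough to disturb sleep, including at the neck, would tend to reduce slow-oscillation power. A suspicion formed after waking could not alter EEG already recorded. Expectation is therefore a poor explanation for the pattern you describe.

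The timing of the measurements also helps. Power is measured between blocks, away from the artefact of the running current, and the half-hour wait lets most sleep inertia fade in both conditions. With 18 people the effect size will be imprecise, so plan the next study around a smaller benefit than you observe.

The result would be credible initial evidence that this stimulation increases slow-oscillation power and improves recall of associations learned before a nap in sleep-restricted adults. That would merit the larger trial.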